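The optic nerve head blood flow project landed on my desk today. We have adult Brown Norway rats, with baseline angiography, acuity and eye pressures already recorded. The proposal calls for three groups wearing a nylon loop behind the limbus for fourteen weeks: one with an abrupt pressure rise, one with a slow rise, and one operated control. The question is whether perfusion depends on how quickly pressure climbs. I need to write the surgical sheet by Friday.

The control needs the most thought. My instinct is to rest the thread on the eye without denting it, but that is how to make the slow-rise group. Such loops appear to tighten, and pressure can go from around 10 mmHg to 20 or more in three to five weeks. Mature eyes are not protected. I could end up with two slow-rise groups and no control.

This is what goes on my sheet.

1. I will thread 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and use a slipknot plus three simple throws.
2. Controls get plenty of slack, with the exposed spans visibly lifted off the conjunctiva once the knot is finished. I will retie any that settle flat, even if forceps slide underneath.
3. Slow-rise loops will lie flat without constricting. Abrupt-rise loops get tightened until forceps no longer pass easily.
4. At two minutes I will check pressure, expecting roughly 45 mmHg with tight loops. This cannot separate the other two fits.
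5. All rats get awake readings weekly, at one fixed time, through week fourteen.
6. Controls qualify if at least 80% of readings are below 20 mmHg. Slow-rise eyes qualify if at least 80% from week five are 20 or above. I will check that cutoff against baselines beforehand, plot every eye, and report exclusions.

The evidence is thin and comes from Long-Evans rats, with no known safe gap. I will first photograph pilot loops, track them for five weeks or longer, and reproduce those that leave pressure alone. Provisionally, I should allow for losing a quarter of controls and nearly half the slow-rise group, counting by rat because fellow eyes tend to behave alike.

Even slack loops can cost some acuity, so I will compare vision with controls as well as baseline. The two hypertensive groups stay separate, since their inflammatory responses can differ.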